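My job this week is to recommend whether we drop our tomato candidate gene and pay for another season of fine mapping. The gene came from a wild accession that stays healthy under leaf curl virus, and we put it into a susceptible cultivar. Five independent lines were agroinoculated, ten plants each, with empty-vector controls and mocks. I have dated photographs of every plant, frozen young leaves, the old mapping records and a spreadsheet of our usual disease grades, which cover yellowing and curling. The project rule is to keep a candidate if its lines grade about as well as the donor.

Before I recommend spending a season, I need to know whether that rule could reject the right gene. It could. One gene may supply only part of the donor's protection, cutting virus tenfold or more and keeping leaves green while they curl as much as ever. Curling would then set the grade, and we would go hunting for a gene we already have.

I will start with the mapping records. If progeny homozygous for the resistant locus were sicker than the donor, I should expect incomplete protection. Intermediate heterozygotes would suggest that dosage matters too.

The main job is rescoring the photographs, blind and against each line's mocks. Yellowing, curling and anything else prominent each get their own score: 1 for absent, 2 for faint, 3 for clear on at least two leaves, 4 for widespread and 5 for severe throughout. I must not add them or take the worst. I want dates near 10, 14 and 28 days, since early curling differences can fade and green plants can yellow later.

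For each symptom I will compare each line with the empty-vector controls by Mann–Whitney test, correcting for multiple comparisons. Then I will run qPCR on the frozen leaves, divide control load by line load, and see which symptom follows that fold reduction. The evidence for symptoms splitting this way is narrow, so I cannot assume yellowing will be the one.

I will recommend keeping the gene if independent lines show less virus and at least one milder symptom, subject to a repeat with that symptom named beforehand. Whatever persists gets reported as incomplete protection. Milder symptoms with unchanged load would suggest tolerance. A positive also needs confirming by bombardment, in case the gene merely obstructs Agrobacterium delivery.

If nothing improves, I will check the splice isoform and protein accumulation before recommending more mapping.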